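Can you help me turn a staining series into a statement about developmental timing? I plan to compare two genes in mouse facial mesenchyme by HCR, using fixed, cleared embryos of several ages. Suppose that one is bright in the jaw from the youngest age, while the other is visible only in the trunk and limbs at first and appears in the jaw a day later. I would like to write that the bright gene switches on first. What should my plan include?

Your claim would rest entirely on a blank jaw in a whole mount, with staining in other tissues as its only support. That pattern is misleading for mouse Scx at E11.5. Ribs and limb stain clearly with doubled probe and the jaw stays negative, yet fresh-frozen sections show weak facial expression. Whether other transcripts are missed this way is unsettled, but sections are the place to start for yours.

Return to the age that looks negative. Embed unfixed embryos in OCT, freeze them, and section the face. Carry out HCR for both genes on the slide, and examine the uncleared tissue by confocal. Compare any faint signal with a no-probe slide at equal settings, and confirm that it belongs to the jaw.

If the supposedly later gene is already there, the apparent lead no longer holds, and both onsets lie at or before that age. Section younger embryos next, and write the timing statement from the section series, naming the method alongside each earliest detection.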